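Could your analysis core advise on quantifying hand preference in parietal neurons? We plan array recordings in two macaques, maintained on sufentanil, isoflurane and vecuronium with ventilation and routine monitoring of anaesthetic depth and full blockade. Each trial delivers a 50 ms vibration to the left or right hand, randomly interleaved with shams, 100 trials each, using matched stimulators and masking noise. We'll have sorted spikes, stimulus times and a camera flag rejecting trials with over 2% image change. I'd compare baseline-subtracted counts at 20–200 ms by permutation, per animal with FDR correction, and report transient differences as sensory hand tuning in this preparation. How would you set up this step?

Left and right trials need to differ only in which hand is vibrated. In parietal cortex, my first concern would be that stimulating one hand provokes a twitch, grasp or eye movement, adding activity that looks like tuning. A camera threshold of 2% could miss small movements. These animals, however, are anaesthetised and under monitored full neuromuscular blockade, so the camera is not what excludes movement, and finer video analysis or EMG would add nothing useful.

Anaesthetic depth and unit isolation can drift, but random interleaving spreads that drift over both hands. Matched stimulators address unequal drive, masking noise addresses a lateralised sound, and the shams show what the counts do without vibration. A stimulus could briefly alter cortical state, but a repeatable, hand-specific response within 200 ms is still evoked by sensory input. Anaesthesia may make tuning differ from that of an awake animal, which the restriction to this preparation already acknowledges.

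That leaves a straightforward calculation. For each sorted unit and retained trial, I would count spikes from 20 to 200 ms after onset and subtract the count in an equally long, 180 ms window just before onset. The statistic would be the mean for the contralateral hand minus the mean for the ipsilateral hand. I would shuffle hand labels among those trials within each recording session, keeping the group sizes, about 10,000 times to obtain a two-sided p value. The randomised presentation justifies that shuffle, and sparse or non-normal counts do not undermine it.

I would then apply FDR correction across units separately in each macaque, and report each unit's difference in spikes per second along with the proportions preferring either hand. Peristimulus histograms for left, right and sham trials would display the time course and show whether a preference reflects excitation or suppression. The two animals would appear side by side as separate replications.

Run the analysis you proposed, with the existing camera flag, and report the significant transient differences as sensory hand tuning in this preparation.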